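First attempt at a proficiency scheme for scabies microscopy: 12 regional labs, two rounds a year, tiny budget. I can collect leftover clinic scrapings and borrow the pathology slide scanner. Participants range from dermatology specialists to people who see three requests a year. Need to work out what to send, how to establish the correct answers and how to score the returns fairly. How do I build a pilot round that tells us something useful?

I'd send all 12 labs the same ten scanned slides and treat the pilot as educational. Scans give everyone identical material without postage or deterioration, although they test searching and recognition rather than sampling or preparation.

- Build a set with two obvious positives, four harder ones (a single mite, eggs only, faecal pellets only and fragments only) and four negatives with realistic mimics, such as fibres and bubbles. Keep the mix secret, de-identify everything and confirm permission to use leftovers.
- Scan thin, sealed mounts promptly at 20x with several focal planes, since KOH preparations deteriorate. Try two slides first, checking that the scanner accepts wet mounts and the viewer opens on hospital computers.
- Define what counts as positive: mites, eggs, piles of pellets, mite fragments (mouthparts, legs or body pieces) and eggshell fragments (V-shaped split shells or boat-shaped halves). Fragments can be the only evidence and are easily dismissed as debris, so check your negatives for them too.
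- Have two or three experienced readers, ideally nonparticipants, read each scan independently. Score only cases on which they agree, with the diagnostic features marked. Judge the scan itself, because something visible on glass may be out of focus digitally. Keep disputed cases for teaching, along with any resting on shell slivers or scraps, which resemble artefacts.
- Allow three weeks and ask for one return per lab from whoever normally does the work. Collect the call, which of the five structures were seen, a screenshot of any find, confidence, time taken, annual workload and whether they normally count fragments.
- Give one point per correct call, reporting misses and false positives separately. Hold everyone to the same standard, but separate core from challenge cases. Review any case that fewer than 80% get right before counting it.

Ten cases are too few to rank labs or set a pass mark, so send confidential results with the anonymous group distribution and annotated images. Offer help to anyone missing an obvious positive, and look for trends over later rounds.

The screenshots will probably teach you most, because they expose correct calls made on the wrong object. If scanning proves poor, use short videos focusing through selected fields, accepting that these test recognition only. Add circulating permanent mounts later if you want to assess people at their own microscopes.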